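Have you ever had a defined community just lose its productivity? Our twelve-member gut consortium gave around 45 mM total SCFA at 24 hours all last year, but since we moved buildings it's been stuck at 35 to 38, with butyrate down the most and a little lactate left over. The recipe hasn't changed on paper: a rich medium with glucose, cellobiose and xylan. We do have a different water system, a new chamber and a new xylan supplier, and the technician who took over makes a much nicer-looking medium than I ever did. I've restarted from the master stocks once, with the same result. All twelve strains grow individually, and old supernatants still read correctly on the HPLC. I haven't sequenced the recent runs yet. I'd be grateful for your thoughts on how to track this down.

I'd suspect the xylan or its preparation first. Products differ considerably, and nicer-looking medium may mean insoluble xylan or precipitated minerals are being removed. Watch a batch being made, comparing filtering, autoclaving and final pH.

Next come poorer anaerobiosis, then trace metals lost with the new water. Either could weaken your lactate-using butyrate producers, even though they grow alone. Check the chamber's catalyst and gas mix, including CO2.

Using one inoculum in triplicate, compare your preparation with the technician's, each with old and new xylan. Add current medium with trace elements, and in sealed, freshly reduced tubes. Whichever restores butyrate identifies the fix. If the old xylan is gone, order from the original supplier.

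If only cloudy medium works, the solids may also matter physically, since even inert particles can modestly raise SCFA. That doesn't hold everywhere, so check by adding fine washed glass beads to the clear medium.

Should nothing work, sequence old and new pellets to see who has dropped out, then inoculate more of that strain.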